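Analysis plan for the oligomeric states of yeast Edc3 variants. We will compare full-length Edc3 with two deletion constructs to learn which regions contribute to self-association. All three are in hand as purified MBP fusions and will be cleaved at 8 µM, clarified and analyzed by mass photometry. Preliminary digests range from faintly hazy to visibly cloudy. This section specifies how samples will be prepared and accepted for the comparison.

Each construct will be screened with arginine within one hour of condensation, before any mass is recorded. High salt or severalfold dilution will not be assumed to work, because Edc3 condenses at submicromolar levels and resists both salt and glycerol. Clarification could then leave an unrepresentative remnant. Timing is fixed because the arginine requirement rises between one hour and one day.

Digests at equal protein concentration will receive 0, 50, 100, 250, 500 or 750 mM pH-adjusted arginine, with salt and glycerol comparators. After microscopy and centrifugation, recovery will be calculated as the cleaved protein's supernatant band intensity divided by that of an equal unspun volume. This check is required because imaging evidence does not establish yield, and deletions may behave differently.

We will adopt the lowest dose giving nearly complete recovery of all constructs, verify protease activity in it, and maintain it from cleavage through clarification. Samples will be measured that day, immediately after dilution, with arginine-matched blanks and calibrants. Masses will be reported at two residual arginine concentrations to reveal any weakening of oligomers.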